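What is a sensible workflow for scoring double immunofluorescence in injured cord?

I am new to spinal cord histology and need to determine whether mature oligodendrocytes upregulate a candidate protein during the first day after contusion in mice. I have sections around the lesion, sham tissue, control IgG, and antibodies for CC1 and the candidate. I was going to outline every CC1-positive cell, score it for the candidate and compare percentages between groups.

The most useful change is to confirm grey matter oligodendrocytes with a nuclear lineage marker. Within 24 hours of contusion, CC1 can appear in neurons near the lesion, even while it remains usable in injured white matter and sham grey matter. Your two groups could therefore contain different kinds of CC1-positive cells, and neither good sham staining nor clean IgG would tell you.

The percentage you planned to measure is a mixture:

Observed rate = f × N + (1 − f) × O

Here f is the fraction of CC1-positive cells that are neurons, N is the candidate's positive rate in those neurons, and O is its rate in real oligodendrocytes. Whenever N exceeds O, increasing f raises the result without any oligodendrocyte response.

I would work in this order.

1. Draw separate grey and white matter regions at the same distances from the epicenter, using equivalent levels in shams.
2. Combine CC1, the candidate and NeuN in one stain. Estimate f by comparing overlap within individual cells across the groups.
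3. Review morphology. Trauma can dim NeuN, so a negative cell is not necessarily glial. A large body and a large, pale nucleus point towards a neuron.
4. Combine CC1 and the candidate with SOX10, and require both identity markers in grey matter. Produce separate rates for verified oligodendrocytes and neurons in every animal.
5. Test whether upregulation remains under that rule. Use white matter as a more dependable test of oligodendrocyte expression, without extending its answer to grey matter.

The neuronal labelling has only a small, qualitative evidence base. Its frequency, cause, duration and spread are unsettled, which is why you measure it yourself. If extra stains are impossible, confine your oligodendrocyte conclusions to white matter and state that the unassigned grey matter cells may be neurons.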